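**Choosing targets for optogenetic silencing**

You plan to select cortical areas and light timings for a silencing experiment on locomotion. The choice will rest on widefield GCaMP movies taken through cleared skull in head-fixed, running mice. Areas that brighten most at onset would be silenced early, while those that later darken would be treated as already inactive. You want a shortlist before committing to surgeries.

**Problem:** Both selection rules can pick up an artifact. Running makes even calcium-insensitive GFP brighten quickly and then dim slowly through cleared skull, so you could target the wrong areas and dismiss active ones.

**Action:** Before ranking, image two or three GFP-only mice matched for preparation, expression, optics and running. Process them identically and compare onset averages by area, early and late. Base the shortlist on GCaMP changes that clearly exceed the GFP changes, and do not rule out an area for darkening that the controls share.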